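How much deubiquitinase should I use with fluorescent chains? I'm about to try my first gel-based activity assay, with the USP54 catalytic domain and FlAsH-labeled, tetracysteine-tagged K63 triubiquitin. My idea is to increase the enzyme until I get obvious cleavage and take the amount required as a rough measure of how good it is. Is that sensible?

You could end up calling a good enzyme weak, since FlAsH labeling reduces this domain's cleavage of that substrate. The culprit might be dye on the chain or unbound dye left from labeling.

With any label or deubiquitinase, compare labeled, tag-only and native chains in matched Coomassie time courses before increasing enzyme. Here, use 300 nM enzyme with 3 µM chains. Keep FlAsH if the rates agree. If it lags, switch to purified chains with TAMRA–maleimide on the proximal ubiquitin's single C-terminal cysteine, and rerun that gel at the same enzyme concentration.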